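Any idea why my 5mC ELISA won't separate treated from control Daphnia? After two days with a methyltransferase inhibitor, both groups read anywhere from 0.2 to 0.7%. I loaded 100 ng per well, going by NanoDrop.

Most likely the ELISA can't resolve so little methylation. Daphnia has well under 1% of its cytosines methylated, so your readings sit near the floor of many kits, where variation in DNA binding and washing can swamp even a halving.

NanoDrop adds scatter because it counts RNA and contaminants as DNA, so treat with RNase and requantify by Qubit. Algal and bacterial DNA can also contribute 5mC. Clear the guts in food-free medium for several hours, rinse well and remove brood embryos.

There may also be little change to find. Azacytidine and similar inhibitors need DNA replication, so two days in adults may do little. Start with neonates, expose for a week or through the first brood, and renew the drug daily.

To tell these apart, run one cleaned control extract in six wells, alongside blanks and whole-genome-amplified Daphnia DNA as an unmethylated reference. If the replicates span much of your current range or overlap the reference, drop the ELISA. If they're tight and clearly above it, rerun your cleaned samples in triplicate, then lengthen the exposure if the groups still match.

My fallback would be LC-MS/MS on four or five independent pools per group. Bisulfite amplicons from a few known methylated gene bodies also work well, and avoid counting food DNA.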